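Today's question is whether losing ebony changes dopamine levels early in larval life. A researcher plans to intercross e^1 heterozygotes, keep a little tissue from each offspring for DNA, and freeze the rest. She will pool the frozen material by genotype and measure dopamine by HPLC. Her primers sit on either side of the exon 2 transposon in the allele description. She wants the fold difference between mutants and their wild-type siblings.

Her fold difference depends on who goes into each tube. The e^1 chromosome can yield an ordinary-sized band across the described insertion site. Her wild-type pool would then be about three quarters carriers and mutants, while her mutant pool might contain only failed reactions. Once the tissue is pooled, no analysis can undo that.

So she must settle the allele before crossing. The evidence differs from lab to lab, and she should test dark e^1 homozygotes herself. If they give the wild-type band, those primers cannot sort her larvae.

The practical choice is e^11, with its deletion of about 500 bp. She locates the deletion and flanks it, so that wild type gives, say, 880 bp and mutants about 380 bp. She confirms both bands in known heterozygotes and checks for roughly 1:2:1 offspring. She verifies the loss with an antibody, because the protein is undetectable even though the message can be elevated.

With the stock outcrossed for about six generations, she can then build replicate pools and divide mean mutant dopamine by the wild-type mean.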